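A worm biologist would naturally assume that a nutrient mixed into dinner has been delivered. But nematodes short of a fatty acid can remain stalled in development when fed it, and improve on the same amount of its methyl ester, which possibly slips through membranes more easily. In any field, supplying a molecule and getting it to its destination are separate achievements.

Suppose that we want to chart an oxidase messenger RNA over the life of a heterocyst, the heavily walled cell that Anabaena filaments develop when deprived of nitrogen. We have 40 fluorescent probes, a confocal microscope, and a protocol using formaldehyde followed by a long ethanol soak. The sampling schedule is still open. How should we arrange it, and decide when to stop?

Our measurement depends on a molecule getting inside, and the way in alters as the cell grows up. Wherever that happens, changes in admission masquerade as changes in biology. The probe is our fatty acid, the cell's envelope is our membrane, and darkness is our failed rescue. Stopping when the signal goes would make the message seem shorter-lived than it is.

The worm's remedy is a different chemical form. Ours rests on something no analogy could supply: heterocysts do not become steadily harder to label. In the strain for which this is known, they label until about 20 hours after nitrogen withdrawal, fall dark at 24, and reappear at 48, probably because the envelope grows more porous.

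We should fix the schedule in advance, with samples at 8–20, 24 and 48 hours and a few between, and complete it whatever goes blank. Dark samples need a ribosomal RNA probe to test entry and an independent measurement of the message. Bright late cells need their age established before anyone calls them newly forming: both stages lose pigment fluorescence, but mature ones also have a thick envelope in brightfield.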